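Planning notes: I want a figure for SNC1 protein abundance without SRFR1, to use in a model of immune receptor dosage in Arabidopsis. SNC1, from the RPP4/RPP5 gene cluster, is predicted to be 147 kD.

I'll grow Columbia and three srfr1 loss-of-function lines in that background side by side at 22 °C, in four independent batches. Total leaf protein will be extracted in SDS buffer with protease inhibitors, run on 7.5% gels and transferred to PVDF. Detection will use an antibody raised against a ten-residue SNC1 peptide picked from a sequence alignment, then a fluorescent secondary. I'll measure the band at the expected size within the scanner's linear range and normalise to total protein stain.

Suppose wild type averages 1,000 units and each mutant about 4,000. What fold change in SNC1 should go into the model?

I'll start with what a mutant leaf cell has been living through. In Columbia at 22 °C, losing SRFR1 releases SNC1-dependent immunity, so the cell spends weeks making salicylic acid and expressing defence genes, in a stunted plant. That signalling feeds back on SNC1 transcription. The protein I harvest therefore reflects both any direct effect on turnover and this feedback, which could be substantial. That matters if I want a degradation rate, but it is a real part of the abundance without SRFR1.

Does that state survive harvest? A cut leaf starts wound signalling within minutes, but that is little time to remake a pool of large receptors. With prompt freezing and extraction in SDS with inhibitors, I expect to measure what the living cell held.

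Then I wonder whether the antibody sees only SNC1. The cell also makes RPP4 and other relatives, some close enough in size to share a band, and three mutant lines would all share that error. If a constant contaminant contributed 100 of the wild-type units, the true ratio would be 3,900/900, or 4.3. It would have to supply half the wild-type band to make the ratio seven. An induced relative could instead inflate the ratio, but would have to supply much of the extra 3,000 units. Choosing a peptide from an alignment is the usual way to avoid those relatives, and a rise in SNC1 fits the biology, so I think a dominant contaminant is unlikely. An snc1 null lane, ideally also in the srfr1 background, would be a cheap confirmation.

I would put about fourfold into the model, with uncertainty taken from the four batches. I would label it as steady-state SNC1 per total leaf protein at 22 °C, including immune feedback, and avoid applying that feedback a second time in the model.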